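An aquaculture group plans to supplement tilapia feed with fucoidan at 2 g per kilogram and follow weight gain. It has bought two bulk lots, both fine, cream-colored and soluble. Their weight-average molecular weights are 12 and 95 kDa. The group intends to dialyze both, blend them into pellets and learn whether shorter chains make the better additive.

Question 1. What must the group establish before comparing chain lengths?

It must establish that both lots contain fucoidan. A powder with none detectable can still yield an ordinary polymer molecular weight, so an apparent size effect could be a difference between substances. Dialysis cannot help if the polymer was never there.

Question 2. How should each lot be tested?

Use the powder as delivered, ideally beside a verified fucoidan, and outsource any test you cannot run.

Begin with an infrared spectrum. A missing sulfate band at 1210–1260 cm⁻¹ is a strong warning. A band near 1620 cm⁻¹ suggests uronic acids, while those at 1000–1100 cm⁻¹ could come from mannitol alone.

Heat 10 mg in 2 M trifluoroacetic acid for two hours at 120 °C. Dry, redissolve and filter it, then analyze it by anion-exchange chromatography with pulsed amperometric detection, using fucose, glucose, mannitol and uronic acid standards. Run an unhydrolyzed portion to find free sugars. Fucose should be a major constituent, whereas mannuronic and guluronic acids point to alginate. Express amounts per gram of powder, because a share of detected sugars is not purity.

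Finally, determine carbon and sulfur by combustion, turning to plasma emission spectrometry for trace sulfur. Sulfates per sugar are roughly 2.25 × (%S/%C), provided residues have six carbons and all sulfur is bound sulfate. A value near zero means essentially no sulfation. There are no validated cutoffs, so compare with your reference.

Question 3. How do the findings govern the feeding experiment?

Accept a lot and interpret its size when all three methods support a fucose-rich, sulfated material. Replace one lacking fucose or sulfate, and describe one dominated by other components as a mixture. Until then, record "sold as fucoidan, identity unverified," with the lot and dose by mass, and give no molarity. Passing does not promise better growth. Evidence linking composition and size to activity is thin, so include fish on unsupplemented feed.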